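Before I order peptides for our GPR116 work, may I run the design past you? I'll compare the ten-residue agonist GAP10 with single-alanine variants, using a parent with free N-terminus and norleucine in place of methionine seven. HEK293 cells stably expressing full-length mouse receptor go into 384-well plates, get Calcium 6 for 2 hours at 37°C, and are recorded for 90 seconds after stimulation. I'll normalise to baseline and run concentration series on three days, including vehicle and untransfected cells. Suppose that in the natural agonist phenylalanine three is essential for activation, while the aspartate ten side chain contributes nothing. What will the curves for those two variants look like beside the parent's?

The F3A curve should be flat or nearly so, close to vehicle, while D10A should lie roughly on top of the parent's, with a similar EC50 and maximum. The parent should give a calcium rise within your 90 seconds that grows with concentration, and the untransfected cells should show little or no response.

Alanine at position three removes the aromatic ring that the receptor needs for activation. If that ring is essential, adding more peptide won't restore a normal response. You might see a slight lift at the highest concentrations, but I'd report it as inactive over the tested range and not force an EC50 fit. At position ten, you're removing a side chain that contributes nothing while keeping the backbone and the activating residues, so any difference should be about the size of your day-to-day scatter.

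The thing I pause over is the norleucine, because position seven lies in the hydrophobic part of the agonist that enters the receptor. To mislead you, though, it would have to inactivate the parent or change the binding mode enough to alter which side chains matter. Norleucine just replaces methionine's sulfur with a methylene group, keeping an unbranched, hydrophobic chain of nearly the same size, and it avoids oxidation in your stocks. It could shift potency modestly, but the parent and both variants all carry it, so they would shift together. There's no good reason to expect it to make the phenylalanine dispensable or the aspartate important, and your parent curve directly shows that the scaffold is active.

I'd order them as designed. Short tethered-agonist peptides tend to be weak, so run the series up into roughly the hundreds of micromolar, with matched vehicle, and compare each variant with the parent from the same day.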